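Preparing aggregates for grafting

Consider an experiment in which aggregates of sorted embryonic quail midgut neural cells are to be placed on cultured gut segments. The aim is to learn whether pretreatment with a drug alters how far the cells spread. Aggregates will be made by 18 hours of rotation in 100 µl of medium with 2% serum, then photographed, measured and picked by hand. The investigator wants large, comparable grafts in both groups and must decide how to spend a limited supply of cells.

The comparison of grafts depends on the density at which the cultures begin. Concentrating the suspension seems a natural way to get large aggregates, but it wastes cells. Diameter is about the same from 0.17 to 0.5 million cells/ml, falls at 0.67 million and falls further at 1.0 million, while the aggregates become much more numerous. If one group starts denser, it may supply smaller grafts, and any difference in spread will be confounded with graft size.

One proposed explanation is that many clusters form at once, use up the free cells and then fuse poorly. Another is that crowding depletes or acidifies the medium. Neither is established, and the following procedure serves under both.

1. Count the cells and adjust them to 0.3 million cells/ml. The final volume in millilitres is the cell count divided by 300,000, so 240,000 cells make 0.8 ml, or eight tubes.
2. Supply both groups from this stock. Composition matters, as NCAM-high fractions form larger aggregates than NCAM-low fractions.
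3. Use one rotation speed. Aggregates are slightly larger at 150 rpm than at 0–75 rpm.
4. Use one incubation time. If the 18-hour aggregates are too small to handle, extend both groups to as long as 48 hours, accepting a wider spread of sizes.
5. Count and measure the compact aggregates directly. Pick grafts of similar diameter from both groups, and record each diameter alongside the later spread.

If a higher density is unavoidable, first divide one preparation into three tubes at 0.3 million cells/ml and three at the higher value. At the intended harvest time, apply a live/dead stain, image each entire sample, and score compact aggregates, loose clusters and free cells separately. Matching size, viability and incorporation permit either density. A loss of size alone means diluting or accepting smaller grafts, while proportionally more dead or unincorporated cells call for dilution. The check does not identify the cause.

For routine grafting, load 30,000 cells per tube and put surplus cells into additional tubes.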